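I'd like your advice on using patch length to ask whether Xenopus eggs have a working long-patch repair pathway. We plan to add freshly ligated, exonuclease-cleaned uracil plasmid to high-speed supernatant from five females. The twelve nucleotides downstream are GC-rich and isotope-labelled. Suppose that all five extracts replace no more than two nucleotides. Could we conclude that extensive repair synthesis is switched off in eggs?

You would be inferring a missing ability from a single form of substrate. An enzyme system can be fully capable and still leave an activity unused on the material offered. Sampling more animals cannot expose this, because they all receive the same material.

Your material is relaxed DNA, as any ordinary ligation product is, and its GC-rich flank also favours short patches. A sharp stop at two nucleotides is what I would expect even from a competent extract, so you would be proposing a developmental switch without evidence for one.

You could conclude only that downstream patches are short on that relaxed sequence. Egg supernatant extends about two-thirds of patches beyond 2 nt when the plasmid is negatively supercoiled, probably through altered protein assembly before incision. Supercoil half your stock with gyrase and ATP, for roughly three hours at 37°C, alongside a mock reaction. Repurify both, check them on an intercalator-free gel, and give each extract the pair. Include a GC-poor flank and a separate substrate labelled 5′ of the lesion before claiming any upper limit.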